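One setting can fit two subjects unequally. Gait researchers measure how quickly similar strides diverge, but the initial rise lasts longer for forward pressure position than for vertical force, possibly because walkers drift along the treadmill. A common fitting window captures different portions of each curve, distorting the comparison.

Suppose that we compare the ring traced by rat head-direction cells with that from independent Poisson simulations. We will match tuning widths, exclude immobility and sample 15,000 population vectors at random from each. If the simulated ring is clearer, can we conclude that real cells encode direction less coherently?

Again, one rule serves unlike sources, and may shortchange either.

| Gait | Neurons |
|---|---|
| Two signals | Recording and simulation |
| Fitting window | Time-point selection |
| Distorted slope | Possibly underrated ring |

The conclusion would be premature, because random sampling is not neutral for grid cells. Their recorded torus emerges in the most active vectors and largely fades in random ones, while non-oscillating Poisson simulations behave oppositely, probably because they lack shared rhythms. For head-direction cells, this is only a suspicion.

Unlike the gait window, the rule should be varied for each source. As the main analysis, score 15,000 random and 15,000 most active vectors from both. Add a control simulation modulated by any shared rhythm in your spike spectra, and report whether the ranking reverses.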